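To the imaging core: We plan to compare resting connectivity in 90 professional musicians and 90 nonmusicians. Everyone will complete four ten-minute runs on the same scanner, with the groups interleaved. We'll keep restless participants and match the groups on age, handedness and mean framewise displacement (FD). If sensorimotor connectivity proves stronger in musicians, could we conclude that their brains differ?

Scanner drift would be the usual worry, but interleaving spreads it across both groups.

I'm less comfortable with representing a long, changing record by one number. Matching on a summary equalizes that summary, while anything it discards remains free to differ between groups and affect the measurement.

Here the record is head motion. A person who jitters constantly and one who lies still between jerks can share a mean FD, yet disturb their images differently. If musicians have their own way of moving, you could report it as a property of their brains. Nobody can say beforehand whether that would enlarge or shrink the difference.

Mean FD captures only part of how people move. Spikiness, frequency content and persistence over time form further reproducible dimensions, so please measure them too. From each run's FD trace, take the mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, two wavelet measures of frequency balance, and three Hurst estimates of persistence. Average across runs, standardize across people, and run principal component analysis.

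Compare the groups on both features and components, and covary about five component scores. Regress those scores out of connectivity, then use partial least squares with permutations to test whether the features predict what remains. Add components until they don't. If the musicians' effect survives, report it beside the mean-only result as robust to measured motion, with breathing and global signal differences still possible explanations.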